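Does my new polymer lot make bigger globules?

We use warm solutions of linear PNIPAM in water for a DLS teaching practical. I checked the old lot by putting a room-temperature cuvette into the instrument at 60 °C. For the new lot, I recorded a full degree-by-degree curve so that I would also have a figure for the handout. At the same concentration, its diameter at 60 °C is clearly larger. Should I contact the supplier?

Blaming the lot would confuse a difference in heating with a difference in polymer. Free PNIPAM forms smaller globules when it passes quickly through its transition, possibly because more of them nucleate at once. Your old lot was heated abruptly and your new one gradually. In water, the resulting sizes can persist, so leaving both cuvettes hot is unlikely to make them agree.

Compare the lots with matching concentrations, volumes and cuvettes. Take five readings at 25 °C, go directly to 60 °C at about 10 °C/min or faster, allow 30 seconds or until readings settle, and take five more. Cool, check that the original distribution returns, and repeat for three to five cycles. Suspect the material only if the gap survives matched heating.

Your stepped curve is still useful for showing students where the transition lies. Have them label every hot diameter with the actual heating rate, distribution weighting, medium and time since heating. If they try saline or PBS, they must read promptly, because aggregates can grow to micrometre sizes over hours.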